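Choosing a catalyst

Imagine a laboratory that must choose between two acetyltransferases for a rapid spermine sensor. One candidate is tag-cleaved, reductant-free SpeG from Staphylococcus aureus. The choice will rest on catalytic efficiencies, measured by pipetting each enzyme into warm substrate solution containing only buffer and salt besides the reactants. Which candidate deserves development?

That ranking could wrongly eliminate SpeG. Its apparent efficiency climbs over a thousandfold with polyamine pre-incubation, detergent, cooler incubation, less enzyme and more acetyl-CoA together. The essential change remains unidentified, so apply them all.

Store it with 4 mM spermine, use 0.01% Triton X-100 in its buffer, and assay about 1 nM monomer at 22 °C, adding acetyl-CoA last to 1 mM. Verify linear rates, and test enzyme stored without spermine identically before deciding whether the sensor needs pre-incubation. Rank the candidates only after this measurement, with the conditions stated beside each value.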